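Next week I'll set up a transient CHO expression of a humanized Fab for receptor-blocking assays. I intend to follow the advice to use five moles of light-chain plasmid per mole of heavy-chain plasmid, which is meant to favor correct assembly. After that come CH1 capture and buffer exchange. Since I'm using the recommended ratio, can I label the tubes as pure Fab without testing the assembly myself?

No, I can't. The ratio is aimed at certain humanized heavy chains that leave CHO cells as disulfide-linked homodimers despite co-transfected light chain. In full-length IgG, it can take a few percent of dimer below detection, at some cost in yield. That makes it the first thing to try, but it may not clear a larger share, and I can't assume it works for Fab.

Would I notice a failure? The Fd (VH-CH1) homodimer would bind my resin, run near 50 kDa and reduce to 25 kDa chains. Even its melting temperature would look reasonable. I could hand over a mixture without seeing anything odd.

What I need is non-reduced intact LC-MS, read against the calculated masses for Fd–light and Fd–Fd. Finding only Fd–light supports Fab down to the detection limit. Finding Fd–Fd means dimer is present, though the signal won't give its exact proportion.

I'll keep the plasmid ratio, submit an unreduced aliquot and write the labels after reading the spectrum.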